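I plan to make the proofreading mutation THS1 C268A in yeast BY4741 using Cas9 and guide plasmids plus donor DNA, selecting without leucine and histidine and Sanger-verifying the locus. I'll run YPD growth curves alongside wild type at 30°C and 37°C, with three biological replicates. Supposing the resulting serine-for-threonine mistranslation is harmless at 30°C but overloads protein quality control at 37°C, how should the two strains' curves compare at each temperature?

At 30°C the two curves should essentially overlap, with similar lag, doubling time and final density. At 37°C the C268A curve should fall behind wild type, mainly through slower exponential growth. A severe overload could also make it level off early, but your supposition doesn't fix the size of the gap.

The editing-defective synthetase lets serine-charged threonine tRNA reach the ribosome at both temperatures. At 30°C, chaperones and the proteasome have enough spare capacity to handle the altered proteins. At 37°C, heat destabilises those proteins further while adding to the general folding load, so misfolded protein accumulates and growth slows. Wild-type BY4741 still grows well at that temperature.

Could a stray Cas9 edit produce the same pattern? It would need to arise elsewhere in the genome and happen to impair growth specifically at 37°C. That is unlikely with a unique guide. The yeast genome is only about 12 Mb, so close matches are scarce, and a break without a repair template is much more likely to be rejoined accurately or kill the cell than to leave a mutation. Using separate Sanger-verified transformants as your three replicates also covers the occasional random mutation in one colony.

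Fit growth rates over the exponential phase and compare the mutant-to-wild-type ratio at each temperature. Expect a ratio near 1 at 30°C and below 1 at 37°C.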